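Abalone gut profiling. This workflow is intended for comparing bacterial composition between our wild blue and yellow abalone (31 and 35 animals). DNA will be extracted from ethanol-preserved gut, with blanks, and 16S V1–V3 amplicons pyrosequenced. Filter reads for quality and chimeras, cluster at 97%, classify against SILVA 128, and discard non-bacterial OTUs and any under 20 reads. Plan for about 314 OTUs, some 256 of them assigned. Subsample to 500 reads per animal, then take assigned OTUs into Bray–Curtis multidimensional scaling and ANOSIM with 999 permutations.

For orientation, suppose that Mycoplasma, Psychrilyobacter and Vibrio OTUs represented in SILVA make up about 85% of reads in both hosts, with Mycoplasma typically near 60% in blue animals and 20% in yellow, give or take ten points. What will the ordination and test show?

Keeping only assigned OTUs drops 58 of 314, about 18%, which could include poorly characterized bacteria specific to one host. Bray–Curtis, however, is driven by abundance. The three dominant genera are retained and hold about 85% of reads in both hosts, so the dropped OTUs hold at most about 15%, and probably much less, since they share that remainder with all the other assigned taxa. Restoring them could shift the distances modestly, but could not erase a 40-point difference in Mycoplasma.

That difference alone puts typical between-host dissimilarity at roughly 0.4 or more, whereas Mycoplasma varies by only about ten points within a host. Subsampling to 500 reads adds around two points of noise.

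The ordination should show distinct blue and yellow groups with little overlap, blue animals lying toward Mycoplasma and yellow toward Psychrilyobacter and Vibrio, which together rise from about 25% to 65%. With 31 and 35 animals, ANOSIM should give a substantial positive R and, very likely, p = 0.001, the minimum for 999 permutations.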